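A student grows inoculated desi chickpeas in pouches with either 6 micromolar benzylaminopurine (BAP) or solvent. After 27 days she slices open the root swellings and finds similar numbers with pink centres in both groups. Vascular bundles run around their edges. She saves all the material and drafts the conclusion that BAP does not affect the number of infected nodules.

**1. What could her quick conclusion get wrong?**

It could miss inhibition. Mature chickpea pseudonodules induced by BAP can show both pink centres and peripheral bundles without rhizobia. If half her treated plants' pink structures were pseudonodules, she would have doubled their infected count.

**2. How should she decide which structures are infected?**

She should section them through the centre, pink ones included, at 100 micrometres in 3% agarose, and stain with 0.05% toluidine blue at pH 4.4. Large central cells with dark purple contents establish infection, though not fixation. A structure is uninfected when several sections reveal only smaller cells with unstained interiors, regardless of wall staining. Decayed structures are unscorable. She then compares infected counts per plant.

**3. Which controls make that reading trustworthy?**

Inoculated solvent plants provide the positive reference and uninoculated BAP plants the negative, and she adjusts staining time until they separate. Uninoculated solvent plants expose contamination. Because support for pink pseudonodules is narrow and qualitative, she should also open the negative references at 27 days to see how her cultivar behaves.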